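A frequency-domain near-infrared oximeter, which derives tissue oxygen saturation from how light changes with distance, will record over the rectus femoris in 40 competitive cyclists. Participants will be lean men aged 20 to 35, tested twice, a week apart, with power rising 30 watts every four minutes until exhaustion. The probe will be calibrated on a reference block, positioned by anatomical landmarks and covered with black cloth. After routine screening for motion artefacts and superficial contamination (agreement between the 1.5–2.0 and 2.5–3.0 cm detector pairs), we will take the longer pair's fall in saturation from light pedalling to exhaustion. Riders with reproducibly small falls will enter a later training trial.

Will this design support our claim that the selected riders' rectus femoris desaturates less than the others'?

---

A small fall in saturation could come from the muscle or from whatever lies over it. Skin is one candidate, since its blood flow rises as riders heat up. However, a thin surface layer attenuates light about equally at neighbouring detectors, so it largely cancels from a slope taken across distance. Effort and probe placement could also vary, but an early stop or a misplaced probe is unlikely to recur a week later in competitive cyclists measured by landmarks.

Fat is harder to set aside. Light samples to a depth of roughly half the source-detector separation, so our longer pair reaches about 12 to 15 mm. Even among lean men, skin and fat over the front of the thigh can differ by several millimetres. A 4 mm covering leaves around 10 mm of muscle within reach, whereas 9 mm leaves around 5 mm, at depths few detected photons visit. Fat uses little oxygen and stays well saturated during exercise, so identical muscle desaturation could look smaller in the second rider. His fat will be unchanged a week later, making that error reproducible.

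Would the agreement screen catch him? It would if the longer pair saw a large fall that the shorter pair missed. But as the covering thickens, both falls shrink, and two blunted readings can agree within tolerance. The reference block cannot help, because it contains no information about his thigh. By choosing the smallest repeatable falls, we therefore risk choosing the riders with the thickest covering.

As it stands, we are fairly confident that the design cannot support the claim, although real muscle differences may well exist. We should measure skin and fat thickness by ultrasound at the probe site in all 40 riders, then select those whose falls are small compared with riders of similar thickness. If the difference persists on both visits after that comparison, we can reasonably attribute it to the part of the rectus femoris that we sampled.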